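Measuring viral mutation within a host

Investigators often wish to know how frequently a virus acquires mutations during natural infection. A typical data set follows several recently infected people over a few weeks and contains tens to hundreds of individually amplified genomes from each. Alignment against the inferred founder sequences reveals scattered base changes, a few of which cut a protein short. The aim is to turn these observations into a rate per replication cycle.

A strictly lethal mutation leaves no descendants, so its frequency reflects one round of copying. Premature stops only approximate this ideal. Some are propagated, probably with proteins supplied by coinfecting genomes, and a tally of their carriers exaggerates the rate. The proper unit is the mutation event.

Host editing must be examined first. An excess of guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts marks sites where identical stops arise independently. These require their own rate, and their repeats are combined only on evidence of common descent.

For other sites, all time points from a host are pooled, and stops sharing a position, substitution and founder lineage are counted once. This is safe at modest depth, where coincidence is very rare, but cannot be assumed in deep sequencing.

The estimate is μ = 3N/T, where N counts events and T sums the possible stop-creating substitutions across all genomes, including identical ones. It should appear with an exact Poisson interval, the repeated stops and the uncombined estimate. Some upward bias probably survives, because solitary stops may be inherited or produced during laboratory reverse transcription.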